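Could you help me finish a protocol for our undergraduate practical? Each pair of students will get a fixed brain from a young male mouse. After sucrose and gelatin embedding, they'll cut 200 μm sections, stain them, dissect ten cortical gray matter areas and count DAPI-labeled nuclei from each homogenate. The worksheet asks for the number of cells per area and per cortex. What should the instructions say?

Have them halve the brain before embedding. Adding up the areas gives a figure about a quarter to a third below an intact cortex count, however tidy the work looks. I would give these instructions.

1. Dissect and count one cortex whole. This answers the question about cells per cortex.

2. Section the other side, following the same outer borders and white matter rule. Homogenize each pooled area in 500 μl total of dissociation solution with DAPI, using a 1 ml glass homogenizer, and count without washing.

3. For a few brains, also count the leftover white matter and trimmings inside the intact outline, and add them in.

4. If no gap appeared, change nothing. If the leftovers close it, adjust only for overlooked gray matter.

5. If a gap consistently survives, try multiplying each area by that brain's ratio of intact cells to matched sectioned cells. The totals will then agree automatically, which doesn't show that the correction is right.

Give the worksheet columns for raw counts, factors and adjusted counts, and have students pool the class results last.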